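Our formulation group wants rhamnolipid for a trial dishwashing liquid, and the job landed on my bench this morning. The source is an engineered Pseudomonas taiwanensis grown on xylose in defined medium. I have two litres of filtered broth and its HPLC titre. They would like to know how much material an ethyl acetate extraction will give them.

Broth can lose over 98% of its rhamnolipid while the solvent gains far less. The remainder probably sits in an interphase, which grows with too much acid or too little. So I must choose the pH carefully and assay the ethyl acetate itself.

About pH 3 suits P. putida in minimal medium, but may not suit this species. I'll extract triplicates at pH 2, 3, 4 and 5, then calculate recovery as organic concentration times measured organic volume, over starting mass. The bulk gets whichever pH recovers most with the cleanest boundary.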